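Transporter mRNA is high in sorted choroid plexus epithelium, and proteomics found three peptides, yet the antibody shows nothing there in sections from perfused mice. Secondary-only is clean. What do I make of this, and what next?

My best bet is a false negative from the staining. With both mRNA and peptides, the protein is probably there, provided the peptides are unique to this transporter. A clean secondary-only control tells you nothing about whether the primary works.

These are the possibilities, likeliest first:

1. Fixation has masked the epitope. Try citrate pH 6 and Tris-EDTA pH 9 retrieval, about 20 minutes at 95°C. On cryosections, 1% SDS for five minutes followed by thorough washing often reveals transporters. Shorten future post-fixation to two to four hours.

2. The antibody doesn't recognise the mouse protein in sections. Check that the immunogen is conserved in mouse and present in the isoform your cells express, and look for knockout validation. If in doubt, try an antibody against another region.

3. The epitope is inaccessible or the protein is sparse. Include 0.1 to 0.3% Triton for an intracellular epitope, titrate the primary overnight at 4°C, and add tyramide amplification if necessary. Mass spectrometry can detect amounts that ordinary immunofluorescence misses.

4. The signal came from contaminating cells, or expression changed during dissociation. Check your datasets for endothelial and macrophage markers, and use RNAscope with Ttr to locate the transcript in intact tissue.

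The quickest discriminator is one run with choroid plexus beside a known positive tissue from the same perfused mouse, with and without retrieval. Add fresh-frozen sections of both, fixed for ten minutes in cold methanol or acetone, and co-stain for AQP1 to mark the apical membrane.

If retrieval or fresh-frozen tissue rescues the signal, fixation was the problem. If the positive tissue stays blank throughout, change antibody. If only the plexus stays blank, pursue low abundance, isoform and cell source.

Should staining still fail, use targeted mass spectrometry or a western blot on dissected plexus membranes. Warm blot samples at 37°C for 30 minutes, because boiling aggregates many transporters.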